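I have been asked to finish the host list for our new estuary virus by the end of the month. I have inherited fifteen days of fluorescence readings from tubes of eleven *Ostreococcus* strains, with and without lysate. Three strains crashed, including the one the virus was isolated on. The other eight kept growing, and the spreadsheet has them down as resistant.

Those eight have only shown no lysis in liquid. The same virus might clear them in soft agarose, since tubes can miss roughly half the plate positives on less susceptible hosts. That estimate rests on limited evidence, so I need to look for myself. Plates alone won't do, because occasionally only liquid shows lysis. I'll run all eleven both ways with matching lysate, starters, light and temperature, spotting duplicate 3 µl drops on 0.15% agarose lawns and reading them on day seven. Each format gets its own column, with repeatable disagreements labelled assay-dependent.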